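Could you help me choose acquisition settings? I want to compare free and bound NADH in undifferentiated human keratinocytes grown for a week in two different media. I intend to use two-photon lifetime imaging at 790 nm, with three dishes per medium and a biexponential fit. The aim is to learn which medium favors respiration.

Check wavelength dependence first. These cells' mean lifetime lengthens by about half between 725 and 810 nm, probably because keratin mimics bound NADH, and a good fit won't warn you.

Image the same fields at 725, 750, 780 and 810 nm, then 725 again for damage, with fibroblasts alongside. Match power, pulse width, buffer and photon counts. Unless your lifetimes stay short and flat, assume interference.

Try 730 nm for both media, provided it precedes any rise. Improved accuracy there is unproven, so report apparent free-to-bound ratios and measure oxygen consumption before choosing a medium.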